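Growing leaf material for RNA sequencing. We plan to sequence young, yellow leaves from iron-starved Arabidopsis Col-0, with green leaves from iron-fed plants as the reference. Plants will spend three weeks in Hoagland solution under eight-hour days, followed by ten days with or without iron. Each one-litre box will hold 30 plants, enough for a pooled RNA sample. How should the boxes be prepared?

1. Cut the number to three to ten plants per litre, which falls within the recommended 100–400 ml each. Crowded plants stay greener without iron, so boxes of 30 would weaken the symptom you want to sequence.
2. Omit only iron, leaving manganese and zinc at full strength. Their accumulation causes part of the yellowing, and diluting them together relieves it.
3. Give the iron-fed boxes the same density and renewal schedule, so that iron is the only difference.
4. Set up more boxes to get enough RNA, as this adds tissue without crowding.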